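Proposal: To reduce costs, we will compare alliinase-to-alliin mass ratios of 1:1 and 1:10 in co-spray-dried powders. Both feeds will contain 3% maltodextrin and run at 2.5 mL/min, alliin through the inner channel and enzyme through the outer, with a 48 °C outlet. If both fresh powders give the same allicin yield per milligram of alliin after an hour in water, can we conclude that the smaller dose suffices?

Review: Whenever reactants are dried together, a plateau could conceal substrate used up during processing, which no extra catalyst can restore. For this pair, that loss arises with enzyme fed inside, probably because alliin diffuses into the slowly drying core and meets it there.

Your enzyme enters on the outside, however, and the carrier, flows and temperature are ones at which this method works well. The ordinary interpretation therefore stands. Equal yields would mean that 1:10 is enough for your enzyme preparation, so run the comparison as proposed and adopt the cheaper loading if they agree.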